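Dear student,

A bead of plain agar on a leaf offers a fruit fly no food, yet flies visit it far more than water, sometimes about as often as real bait. Whether they respond to its look, moisture or smell is unknown. Anyone testing bait against water may thus praise the ingredients for what a bare droplet achieves. More generally, whatever carries an active feature can have effects of its own, and the control must carry it too. I thought of this on reading your plan.

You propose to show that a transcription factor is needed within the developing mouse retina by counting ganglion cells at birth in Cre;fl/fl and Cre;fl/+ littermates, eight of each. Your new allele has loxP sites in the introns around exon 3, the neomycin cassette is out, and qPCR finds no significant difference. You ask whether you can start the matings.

Excision is your bait ingredient, and two modified alleles are the droplet that carries it. Your controls have an untouched copy in every cell, which would conceal recessive damage from the insertions. You could therefore assign to the retina a defect that starts elsewhere.

Please expand the plan first. A floxed allele can pass all three of your checks and still act almost as a null without Cre, possibly through faulty RNA processing. How often this happens is unclear.

Intercross heterozygotes without Cre and look for a quarter homozygotes, genotyping embryos if weanlings fall short. Add Cre-negative fl/fl and wild-type pups to your counts, and examine transcript and protein on adjacent embryonic sections, before cells are lost. Claim the whole defect for the recombined lineage only if those homozygotes have normal protein and anatomy. If they are partly affected, say so, and claim only the additional loss.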